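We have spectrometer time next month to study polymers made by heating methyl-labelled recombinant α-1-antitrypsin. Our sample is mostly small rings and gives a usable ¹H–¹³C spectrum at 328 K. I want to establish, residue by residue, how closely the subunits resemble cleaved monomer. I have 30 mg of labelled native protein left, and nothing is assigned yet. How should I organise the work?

Plan two digests, and reserve a generous share of protein for the one that decides your answer: cleavage at P1–P1′ by chymotrypsin. It is wasteful, because antitrypsin captures this enzyme covalently, but the free product has a full-length strand in sheet A. The economical choice, Glu-C, cuts four residues earlier. The resulting shifts around the sheet's base reach about 0.3 ppm and could pass for strain in your rings.

Try a small aliquot first, then scale up at a bovine chymotrypsin to antitrypsin molar ratio of 1:1.5, overnight at 37 °C. Stop with serine protease inhibitors. Elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0, and choose pure cleaved fractions by gel. Acquire at 328 K in the rings' buffer.

Use Glu-C for the bulk assignment sample, suitably labelled and measured near 321 K. Carry assignments across, beginning with peaks within 0.05 ppm in ¹H. Then plot Δδ = √[ΔδH² + (ΔδC/4)²] between rings and chymotrypsin product on the structure. Close agreement identifies the subunit fold, though it cannot directly show the connections.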